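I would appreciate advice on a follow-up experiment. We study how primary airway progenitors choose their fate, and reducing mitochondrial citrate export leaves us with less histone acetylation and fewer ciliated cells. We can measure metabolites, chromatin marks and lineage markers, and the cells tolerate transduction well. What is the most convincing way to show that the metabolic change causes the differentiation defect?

A whole-cell acetyl-CoA value does not tell you whether the supply used for a fate decision has been restored. In export-deficient airway cells, ACSS2 raises that value, yet the usual ACSS2-plus-acetate rescue can suppress ciliation further.

Work through citrate instead. Express SLC13A5 if your progenitors lack it, grow them with or without citrate, and establish that intracellular levels climb. Anticipate some recovery when both are present. In parallel, compare wild-type SLC25A1 with an equally expressed transport-dead version, and see whether ACLY knockdown mimics the defect.

Read FOXJ1 promoter accessibility and H3K27 acetylation near the second day at the air-liquid interface. Follow with ciliated area, FOXJ1 expression and goblet cell numbers about three weeks in.

Treat acetate substitution as its own question, since it works for histone acetylation in some cell types. Account for acetate already in the medium, then cross ACSS2 with supplementation in normal and deficient cells. A failure there leaves an acetyl-CoA mechanism open. It could reflect distinct pools or harm from overexpression, and the evidence does not yet separate them.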